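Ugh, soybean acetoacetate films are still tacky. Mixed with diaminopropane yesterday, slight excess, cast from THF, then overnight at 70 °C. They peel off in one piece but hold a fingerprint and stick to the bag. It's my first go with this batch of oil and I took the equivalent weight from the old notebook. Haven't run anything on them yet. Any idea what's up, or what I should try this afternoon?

My first suspect is the ratio, since the old equivalent weight may not fit this oil and diaminopropane can evaporate during casting. Incomplete cure or leftover THF comes next. They peel in one piece, so you do have a network.

This afternoon, give a weighed offcut two hours at 100 to 110 °C, under vacuum if possible. If it firms up, it just needed more drying and curing, so treat the rest likewise.

Meanwhile, run a proton NMR of the oil with a weighed internal standard, and get the real equivalent weight from the acetoacetate methyl near 2.25 ppm, allowing for overlap with the fatty chains. Look for leftover tert-butyl acetoacetate too, if you used it, since it consumes amine without crosslinking and needs stripping off.

If the NMR is busy, cast small films at 0.8, 1.0 and 1.2 times yesterday's amine charge. Count two amines per diamine, and let them gel covered at room temperature before heating. Don't add a big excess to cover evaporation, since 1,3-diaminopropane may then cap acetoacetates as rings that don't crosslink or bake out.

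If all stay tacky, soak a piece in THF overnight, dry it and reweigh. Losing much over 10 to 15% suggests poorly functionalised oil. Little loss means it's simply a soft network, common with soybean oil, and swapping some diamine for TREN should firm it up. Store them on release paper for now.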